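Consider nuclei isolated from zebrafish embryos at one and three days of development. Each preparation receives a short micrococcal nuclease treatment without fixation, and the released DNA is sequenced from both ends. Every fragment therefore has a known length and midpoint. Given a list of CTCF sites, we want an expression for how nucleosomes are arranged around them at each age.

A fragment's length equals the protected DNA plus any untrimmed ends. A nucleosome protects 147 bp, and gentle digestion often leaves roughly 15–40 bp of linker, giving about 162–188 bp. An occupied CTCF site can itself yield about 122–137 bp, with a tail reaching core length.

It follows that a 130–200 bp count can sum two populations, making bound factor resemble a nucleosome. Because they overlap near 147 bp, we discard 138–161 bp and define two profiles, flanking (162–188 bp) and central (122–137 bp). For each, calculate

P(x) = n(x) / mean(n),

where n(x) is the midpoint count in 10 bp bins, smoothed over three bins, and the mean spans the plotted region. With matched digestion and windows, P compares positioning between ages, though not absolute occupancy.

The premise about sizes may fail in zebrafish, since findings vary among laboratories. Test it by plotting length against motif distance where binding is strongest, and put the flanking minimum above the central cluster.

Nothing in this derivation identifies the central particle, which could include fragile nucleosomes. Assigning it, or inferring CTCF loss, requires H3 ChIP after light and heavier digestion, plus CTCF ChIP at each age.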